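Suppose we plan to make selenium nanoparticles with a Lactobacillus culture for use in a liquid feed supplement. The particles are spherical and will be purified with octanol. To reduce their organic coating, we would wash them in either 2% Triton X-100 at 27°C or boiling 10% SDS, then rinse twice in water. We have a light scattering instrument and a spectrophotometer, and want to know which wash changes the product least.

Start from what each instrument sees. Light scattering measures a diffusion coefficient, D, and reports diameter as d = kT/(3πηD), where k is Boltzmann's constant, T is absolute temperature and η is viscosity. A cluster diffuses as one large object, so aggregation raises d. Colorimetric assays instead give cap content, calculated as component mass divided by dry particle mass.

Neither quantity fixes the other, so choosing the wash that strips least can mislead you. Triton removes less cap than boiling SDS, yet can aggregate the particles more. With SDS, results differ between labs for unknown reasons: even one strain may show no significant diameter change, or stepwise growth as cap is lost.

You therefore need both quantities for your own material. Keep an untreated portion, and give water-only, Triton and SDS portions identical spins and rinses. Measure diameter, polydispersity and zeta potential in water, confirming clusters by electron microscopy. Separately, pellet at 16,000 g for 20 minutes, resuspend in water, and assay protein, carbohydrate and lipid. If water alone increases size, adjust the handling first. Then choose a wash that removes enough coating without further worsening the scattering readings.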